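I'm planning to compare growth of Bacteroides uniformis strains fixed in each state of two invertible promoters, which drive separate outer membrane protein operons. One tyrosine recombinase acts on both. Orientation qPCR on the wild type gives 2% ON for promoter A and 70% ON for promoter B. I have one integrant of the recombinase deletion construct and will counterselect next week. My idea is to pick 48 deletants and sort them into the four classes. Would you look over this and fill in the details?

Go ahead with the counterselection, but keep one confirmed deletant as a parent and generate the four classes from it afterward.

Deletion captures only the orientations already present. If A and B behave independently, A-ON/B-OFF accounts for 0.02 × 0.30, or 0.6%, of cells. The screen needed for 95% success is n = ln(0.05)/ln(1 − p), about 500 independent clones. Your 48 share an integrant and could all be identical. Supplying the recombinase from a plasmid can lift that skew, and removing the plasmid then stops the switching.

1. Put the complete recombinase gene and a functional promoter into a replicating E. coli–Bacteroides shuttle plasmid. Avoid integrating vectors, since you must lose the gene later.
2. Conjugate it into the deletant, regardless of that clone's orientations, and maintain selection.
3. Run orientation PCR beside the parent and wild type. Wait for strong ON and OFF products from both A and B, extending growth or adjusting expression as needed.
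4. Subculture several independent lines in antibiotic-free medium. Plate, patch with and without antibiotic, and collect sensitive colonies. Keep subculturing if they are scarce.
5. Genotype both promoters. Thirty clones cover a class at 10%, and you can recalculate from qPCR or the first batch.
6. Purify several independent isolates per class. Establish by PCR that they lack the plasmid and intact recombinase gene and hold single orientations through passage.

Support for this comes from endpoint PCR with one recombinase in one species, so expect unequal classes and calibrate curing time yourself. Use allelic exchange if curing fails or a class never turns up. Should another recombinase act on these sites, the strains will not stay fixed.

Before your growth comparison, sequence each switch, because extra inverted repeats have been associated with weaker transcription. Quantify both operons' transcripts in all four classes, as one can strongly influence the other. Finally, watch standing cultures for aggregation, which would distort optical density.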